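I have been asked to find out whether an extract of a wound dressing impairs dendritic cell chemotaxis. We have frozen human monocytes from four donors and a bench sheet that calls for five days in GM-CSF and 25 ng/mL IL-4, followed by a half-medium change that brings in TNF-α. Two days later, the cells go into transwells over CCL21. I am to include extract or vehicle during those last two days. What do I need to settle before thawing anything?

I can only detect impairment if my vehicle controls migrate well, and that medium change worries me. Even with no new IL-4, it could leave about 12 ng/mL. IL-4 works against maturation by TNF-α, and just 1 ng/mL holds down CCR7, the receptor for CCL21. Keeping it could cost me approaching half my migration signal.

So on day five I will gather the cells, floaters included, spin them down and give them three generous washes in plain RPMI. They will go into RPMI with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL, plus extract or vehicle. No IL-4 goes back in.

After 48 hours I will stain for CCR7 and CD25, since CD83 by itself could falsely reassure me. Migration will run for five hours through 8 µm pores toward 500 ng/mL CCL21, with each treatment's chemokine-free count subtracted.

The support for this is narrow and donors differ, so my pilot will include unwashed and immature cells from each person.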